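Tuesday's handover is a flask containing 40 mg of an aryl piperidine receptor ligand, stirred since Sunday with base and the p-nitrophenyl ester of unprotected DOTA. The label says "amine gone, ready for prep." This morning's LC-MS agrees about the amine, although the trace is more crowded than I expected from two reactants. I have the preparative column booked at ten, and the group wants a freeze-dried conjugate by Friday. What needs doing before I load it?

That label only tells me the amine has reacted. It says nothing about the other three arms of the chelator, which can end up carrying p-nitrophenyl groups. If that explains the crowding, loading at ten means binning good ligand.

The test takes minutes. My target weighs 386.18 more than the amine, and I am looking for up to three later peaks, each another 121.02 heavier, or 60.5 apart as doubly charged ions. Without them, I keep my booking.

With them, I move the booking to the afternoon and give the flask three hours at 70 °C with stirring, which should convert them to the target. I must resist rotavapping or acidifying to get ahead, as the base is likely helping. Having no stability data for this ligand, I will try a few drops first.

A deeper yellow colour would prove nothing, because leftover reagent sheds nitrophenol too. I need a second LC-MS showing that the ladder has gone and the target has grown, with extra hours only while nothing degrades. After that come evaporation, C18 purification and the freeze-dryer.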